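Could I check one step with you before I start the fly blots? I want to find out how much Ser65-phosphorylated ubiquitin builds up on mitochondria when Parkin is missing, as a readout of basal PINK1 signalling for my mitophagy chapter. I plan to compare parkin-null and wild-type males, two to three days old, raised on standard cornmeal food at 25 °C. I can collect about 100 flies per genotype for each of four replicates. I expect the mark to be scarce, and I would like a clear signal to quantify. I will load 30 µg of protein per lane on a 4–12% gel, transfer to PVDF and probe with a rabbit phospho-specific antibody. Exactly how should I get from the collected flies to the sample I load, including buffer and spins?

The usual route is a crude mitochondrial pellet, so let's consider how it could mislead us. A hundred flies should supply ample protein, and losing Parkin needn't remove the signal, because other ligases supply ubiquitin for PINK1. The mark could change during handling, but cold, EDTA and inhibitors should restrain the kinase, phosphatases and deubiquitinases.

Equal recovery is harder to defend. Parkin-null flight muscle has swollen, damaged mitochondria, which might rupture or sediment with debris. We could discard the most heavily marked organelles and still get a tidy blot. Whole-fly lysate avoids that selection but cannot show location, so we should prepare both from each replicate.

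We'll homogenise 80 fresh flies on ice with about 20 loose Dounce strokes in 1 ml of 220 mM mannitol, 70 mM sucrose, 20 mM HEPES pH 7.4 and 2 mM EDTA, freshly supplemented with 20 mM N-ethylmaleimide and protease and phosphatase inhibitors. At 4 °C, we spin at 800 g for five minutes, then spin the supernatant at 10,000 g for ten. We wash that pellet once in the same buffer and repeat the fast spin.

We dissolve it in 80 µl of 50 mM Tris pH 7.5 and 2% SDS with the same EDTA and inhibitors, heat at 70 °C for ten minutes, and clear at 16,000 g for ten minutes at room temperature. After a BCA assay, we add LDS buffer and 50 mM DTT, reheat and load 30 µg.

As our one precaution, we crush the remaining flies directly in 200 µl of hot SDS buffer, process them likewise and run them alongside. I'm fairly confident we'll see a stronger smear in the nulls, but if the difference shrinks in the pellets, we should suspect selective loss before quoting a mitochondrial fold change.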